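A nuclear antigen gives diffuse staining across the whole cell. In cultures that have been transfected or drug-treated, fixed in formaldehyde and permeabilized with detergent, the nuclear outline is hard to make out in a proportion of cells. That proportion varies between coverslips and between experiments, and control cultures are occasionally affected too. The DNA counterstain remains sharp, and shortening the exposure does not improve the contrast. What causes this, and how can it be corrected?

The likeliest cause is antigen escaping from the nucleus during slow or incomplete fixation, given the variation between coverslips and the affected controls. Sharp DNA staining and the exposure test argue against poor focus and saturation. Consider these causes in order:

1. Fixation is inadequate. Use fresh, methanol-free 4% formaldehyde in PBS for 15 minutes at room temperature, added immediately after removing the medium. Then permeabilize in 0.1 to 0.2% Triton X-100 for 5 to 10 minutes, never letting coverslips dry.
2. The cells are dividing or dying. Both release nuclear proteins, and treatments alter their frequency. Score cells with condensed chromosomes or fragmented nuclei separately, and reduce the drug or transfection reagent if death is common.
3. Overexpression is saturating nuclear import or retention. If the brightest cells are the diffuse ones, use two to five times less plasmid or fix earlier.
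4. Background is masking the nucleus. Titrate the antibodies against secondary-only and, ideally, knockdown controls.

To distinguish these quickly, inspect the DNA in affected cells on existing slides, then compare old and fresh fixative on sister coverslips, co-staining for an unrelated soluble nuclear protein. If both proteins spread, suspect fixation or a breached envelope. If only your antigen moves in healthy interphase cells, it may really be relocating, which a second antibody or live imaging can confirm.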